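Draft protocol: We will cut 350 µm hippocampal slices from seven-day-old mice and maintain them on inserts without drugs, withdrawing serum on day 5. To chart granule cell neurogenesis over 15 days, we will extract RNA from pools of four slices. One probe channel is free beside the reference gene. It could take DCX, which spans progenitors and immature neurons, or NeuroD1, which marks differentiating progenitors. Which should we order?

Comments: Both descriptions come from cells in the intact brain, whereas you will measure a lysate of cultured tissue. A gene's usual timing is no guarantee there, since any cells that express it out of turn add to the same total. NeuroD1 may linger in maturing granule cells in this way, although the idea hasn't been tested. Choosing it would make neurogenesis look preserved.

The descriptions alone couldn't tell you which probe works, but their behaviour in slices is known. NeuroD1 mRNA can barely move for two weeks while granule cell production drops about 90%. DCX follows the decline in untreated cultures.

1. Order DCX, and add Hes5 if another channel becomes free.
2. Take the baseline from freshly cut slices, then harvest on days 1, 3, 7 and 15.
3. Expect about 50% of baseline on day 3 and 20–30% later, and don't convert these values into production rates.
4. Confirm the decline with BrdU/Prox1 counts in sister slices labelled from day 0 or day 7.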